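Between the third and seventh days after T cells receive an HIV reporter, integrated viral copies per cell can fall sharply. Cells expressing viral genes are probably being outgrown. A drug that both curbs integration and silences the virus probably spares its culture much of this decline, so a late count can make it look useless.

The general point is that growth changes a population's membership in favour of its least burdened cells.

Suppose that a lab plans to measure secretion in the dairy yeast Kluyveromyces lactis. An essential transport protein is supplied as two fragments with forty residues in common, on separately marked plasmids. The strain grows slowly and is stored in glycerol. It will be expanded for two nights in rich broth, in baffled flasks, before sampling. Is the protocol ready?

Living on fragments corresponds to expressing viral genes, and two nights in broth to the late count. The unburdened competitors would be cells that had recombined the common stretch into a whole gene. Their spread would make secretion seem better than the fragments allow.

Sampling earlier helps with T cells, but may not suffice here. In baker's yeast dependent on overlapping halves, full-length protein can resurface after one unselected night, even though survival seems to require both plasmids. Whether the dairy yeast does likewise needs checking. Revise the protocol to select for both markers from the first plate to the last flask, then immunoblot each harvest beside an intact control. It should show both fragments and no full-length protein.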